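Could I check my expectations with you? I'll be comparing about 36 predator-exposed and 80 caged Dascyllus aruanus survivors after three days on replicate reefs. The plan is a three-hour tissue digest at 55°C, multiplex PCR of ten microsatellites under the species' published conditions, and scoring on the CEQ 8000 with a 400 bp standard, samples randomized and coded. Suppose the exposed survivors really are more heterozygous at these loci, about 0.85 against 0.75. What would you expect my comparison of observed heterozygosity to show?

I start with the DNA in a surviving fish. Three days of dodging predators changes its physiology but leaves its alleles alone. During three hours at 55°C, an ordinary proteinase digest releases that DNA and destroys nucleases, so templates a few hundred bases long should reach the PCR in good condition.

In the multiplex, a long allele competes with a shorter partner and may amplify weakly, while stutter may conceal a neighbouring allele. Either could turn a heterozygote into an apparent homozygote. But randomized, coded samples should suffer this about equally in both groups. If 5% of heterozygotes were missed, I would see roughly 0.81 against 0.71, leaving the gap almost intact. Erasing it would require miscalling about 12% of exposed heterozygotes and none of the caged ones, and I see no reason for that under established conditions. I would simply confirm that the alleles fall within the standard's sizing range.

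I also ask whether 36 fish could leave too much noise. Treating ten loci as roughly independent, individual heterozygosity has a standard deviation of about 0.11 to 0.14, giving a rough standard error of 0.024 for the difference. A gap of 0.10 is about four times that, leaving room for modest correlation among loci or reefs.

I would expect the exposed survivors to show higher observed heterozygosity, close to 0.85 against 0.75, with both perhaps slightly lowered by scoring errors. The difference should very probably be significant, with a rough 95% interval of 0.05 to 0.15.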